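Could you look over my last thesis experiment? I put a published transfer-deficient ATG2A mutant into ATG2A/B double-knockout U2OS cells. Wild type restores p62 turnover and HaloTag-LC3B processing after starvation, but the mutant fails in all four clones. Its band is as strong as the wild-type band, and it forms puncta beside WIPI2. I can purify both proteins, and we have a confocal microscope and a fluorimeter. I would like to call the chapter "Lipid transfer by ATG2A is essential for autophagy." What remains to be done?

Your puncta show that the mutant arrives, but leave open whether it grips a second membrane. Losing that tethering activity could block rescue in every clone. Several published transfer mutants have been described as poor tethers. The evidence is only a brief, unquantified test-tube observation, so check your own construct.

First, look for tethering measurements on precisely this mutant under relevant conditions. If there are none, immobilise membranes on beads, add fluorescent liposomes, and image their capture with each purified protein. Work down to limiting concentrations, since excess protein can mask a defect, and include beads without ATG2A.

Then compare transfer, keeping lipids, vesicle sizes and partners such as WIPI4 the same. Use donors containing 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent. A low signal alone will not decide the matter, because poor tethers also transfer less.

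If capture survives and transfer is lost, your data support the title. Otherwise, retitle the chapter and write, "These findings are consistent with a need for lipid transfer, but a tethering defect cannot be ruled out."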